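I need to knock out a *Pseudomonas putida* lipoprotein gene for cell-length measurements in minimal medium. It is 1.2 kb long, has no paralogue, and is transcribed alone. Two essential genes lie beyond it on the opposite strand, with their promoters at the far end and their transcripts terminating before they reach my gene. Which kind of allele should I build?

A second copy masking the phenotype would be the common worry, but there is no paralogue.

I am, though, cutting close to something indispensable. Where functions share parts, one deletion can remove several, and the target is blamed for everything. That may be why *P. aeruginosa* lbcA, ahead of the essential lolB and ipk, can't be deleted in frame yet can be replaced by a co-oriented cassette.

For that to happen, my gene would have to carry part of the neighbours' message or a promoter serving them. It carries neither, since their transcription starts and ends outside it.

I'll make the usual unmarked in-frame deletion, joining equal arms of about 700 bp, selecting integrants and counterselecting on sucrose. Then I'll confirm vector loss and sequence the junction.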